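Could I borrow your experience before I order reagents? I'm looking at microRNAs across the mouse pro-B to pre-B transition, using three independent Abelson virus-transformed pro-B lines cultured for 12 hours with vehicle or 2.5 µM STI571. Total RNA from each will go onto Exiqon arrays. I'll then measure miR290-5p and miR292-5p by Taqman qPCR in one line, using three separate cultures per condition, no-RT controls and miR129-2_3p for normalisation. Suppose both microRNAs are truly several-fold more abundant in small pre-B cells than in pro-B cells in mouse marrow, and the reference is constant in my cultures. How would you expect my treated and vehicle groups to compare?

I start with what Taqman detects, which is the mature microRNA relative to your reference. Precursors and genomic DNA are poor templates for the stem-loop assay, and your no-RT controls cover the latter. The two related microRNAs might cross-react slightly, but that would blur their separate values without inventing an induction.

Could a rise appear if neither changed? STI571 arrests these cells and eventually kills them, so shrinking RNA content or degradation could shift ratios. With a constant reference of similar size and only 12 hours of treatment, I doubt that could produce a several-fold effect. Without induction, I would expect ratios near one.

I also ask whether the drug reproduces the marrow transition. Inhibiting v-Abl brings on arrest, Rag expression and kappa transcription, which makes it a reasonable model of small pre-B cells, although it need not reproduce every change.

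I would expect both miR290-5p and miR292-5p to be higher in your treated cultures, probably by a few-fold, or roughly one to three cycles after normalisation. The arrays should point the same way if the signals clear background, perhaps with smaller ratios. The exact size may differ from marrow, but I would order the reagents.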